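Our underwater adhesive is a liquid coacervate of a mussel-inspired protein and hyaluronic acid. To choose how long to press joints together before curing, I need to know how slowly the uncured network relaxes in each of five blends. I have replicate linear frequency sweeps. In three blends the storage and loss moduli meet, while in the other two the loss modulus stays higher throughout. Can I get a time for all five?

Quite possibly, because fitting the full curves requires no crossing. Treat all five this way, including those whose moduli meet. An inverse crossover frequency follows fast conformational motion more closely than network relaxation once the fast component has over about a quarter of the slow component's viscosity. You could underestimate the time severalfold, even more than tenfold, and misjudge which blend is slowest.

For each blend, fit a pair of Maxwell components to both moduli together:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Here ω is in rad/s, and the shared viscosities η₀ and η₁ and times τ₀ < τ₁ are nonnegative. Weight by measurement error and vary the starting values. Test reduced versions, with τ₀ at zero or only one component, using residuals and an information criterion.

Your network time is τ₁. Quote it with a bootstrap interval, τ₀ and η₀/η₁, and trust it only if the sweep covers 1/τ₁. Once curing turns the adhesive into a gel, a single time may no longer describe it.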